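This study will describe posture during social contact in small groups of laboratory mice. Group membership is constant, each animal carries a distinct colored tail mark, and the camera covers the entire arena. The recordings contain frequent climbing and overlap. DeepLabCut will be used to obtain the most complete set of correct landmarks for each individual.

We will train a single-animal project (`multianimal=False`) with one body part per combination of mouse and landmark, such as `red_neck` and `blue_neck`. This configuration predicts every point and learns identity from the marks. Multi-animal mode tends to discard points when assembling overlapping bodies, even after much more annotation.

All mice will be labeled in frames rich in contact, in rounds of about 200, until held-out performance stabilizes. Because supporting evidence is limited, we will compare the modes on crowded scenes, dividing correct points by all hand-labeled points so that omissions count as failures.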